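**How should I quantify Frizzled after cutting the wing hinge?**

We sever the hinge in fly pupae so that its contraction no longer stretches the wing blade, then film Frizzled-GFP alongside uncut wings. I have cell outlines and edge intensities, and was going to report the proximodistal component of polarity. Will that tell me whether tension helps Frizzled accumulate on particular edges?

**Accepted answer:** That component also changes when deformation merely reorients the enriched edges, so it cannot establish accumulation.

Model edge brightness around each cell as m + a·cos2θ + b·sin2θ, where θ is the edge's angle from the proximodistal axis. Get the magnitude, √(a² + b²), cell by cell, and average afterwards. Compare this magnitude and how quickly it changes between cut and uncut wings. Track angular deviation, |½·atan2(−b, −a)|, separately. If only deviation shifts, suspect reorientation. Reports on tension-driven recruitment conflict, so inspect both curves before deciding what applies to Frizzled.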